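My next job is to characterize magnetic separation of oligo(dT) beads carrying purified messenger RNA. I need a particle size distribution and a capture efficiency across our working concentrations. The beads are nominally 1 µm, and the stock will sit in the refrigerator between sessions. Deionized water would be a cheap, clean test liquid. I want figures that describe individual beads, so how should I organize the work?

I should do both the sizing and the capture tests in high-salt SDS lysis/binding buffer, and probe-sonicate beforehand. The liquid matters most. Loaded beads form clumps of several micrometres within minutes in deionized water, even when stirred hard, and do so faster when concentrated. They stay single in the stirred buffer, contrary to what I would expect from salt screening. Since a magnet collects clumps more easily, water could exaggerate my efficiencies.

First I will make up 15.76 g Tris-HCl, 21.20 g LiCl and 10.0 g SDS per litre and bring the pH to 7.5.

Next I will sonicate 0.4 L portions at 52.3 kW/m³ for 1 minute, before each test and whenever the stock comes out of storage. Chilled beads clump even in buffer, and I cannot count on stirring to undo that. This treatment preserves binding capacity, though it may shed some oligo(dT) and could harm bound RNA. If anyone needs the RNA intact, I will sonicate before loading.

Then I will keep the suspension stirred, dilute sizing samples in buffer and calculate capture as one minus the ratio of outlet to inlet concentration.

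This behaviour is established for lab-coupled oligo(dT)25 Dynabeads MyOne with purified polyadenylated RNA near 900 bases, up to about 4 g/L. If our materials differ, I will wash separate portions thoroughly into water and process buffer, because residual detergent could mask clumping. I will sonicate and stir them identically at our top concentration, then size them immediately and at 5 and 20 minutes, each diluted in its own liquid. Comparison with the nominal diameter tells me whether they clump, but not why.

If neither portion clumps, water will serve for sizing at that concentration and duration. If the buffer portion clumps, I will follow size throughout every run. If only the water portion does, I will work in buffer.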